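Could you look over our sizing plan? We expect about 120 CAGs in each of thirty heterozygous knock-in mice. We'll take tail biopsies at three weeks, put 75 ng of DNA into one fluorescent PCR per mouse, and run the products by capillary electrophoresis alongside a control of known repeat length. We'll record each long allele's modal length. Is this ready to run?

Yes, once one thing is considered: each answer rests on a single reaction, and a result obtained only one way can conceal its dependence on that setup. Vesicle fusion signals, for instance, can replicate well yet change greatly when the fluorescent labels swap sides.

With long CAG repeats, the difficulty arises when a tissue contains a broad spread of expanded lengths. Each local peak represents a small share of the templates, and its position and height vary between PCRs, possibly because few of those templates amplify.

Tail DNA at three weeks has undergone very little expansion. Whichever copies of the long allele amplify, they are nearly the same length, and give one narrow cluster whose neighbouring teeth are mostly stutter. Go ahead with one PCR per mouse, calibrate against your control, and record the tallest tooth as the inherited length.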